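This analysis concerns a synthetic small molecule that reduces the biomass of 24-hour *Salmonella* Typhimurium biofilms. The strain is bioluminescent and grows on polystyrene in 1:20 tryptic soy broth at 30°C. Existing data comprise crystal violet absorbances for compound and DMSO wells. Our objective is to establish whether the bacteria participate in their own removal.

Each absorbance reflects what remains after any direct matrix damage and any cellular response. Separating them requires verified metabolic arrest, which preservative azide levels of 0.02–0.2% will not reliably provide.

**Dose selection.** We expect to need about 6% (w/v) sodium azide for 2 hours. Because evidence is limited, we will titrate 0.5–10% against untreated biofilms, reading luminescence every 15 minutes, and adopt the mildest exposure that sustains background signal.

**Groups.** Pretreated biofilms will receive compound or DMSO, with azide maintained or removed, for 2 and 4 hours. A parallel plate will verify suppression. Azide is potentially lethal and will be weighed in a fume hood and rinsed away before acidic steps.

**Outcome.** Percent remaining equals 100 × compound absorbance / matched DMSO absorbance, after blank subtraction.

**Interpretation.** Provided azide alone preserves biomass, dispersal that is blocked and then restored by removal will support cellular participation. Dispersal during verified arrest will suggest independence from metabolism. No dispersal in either condition will be reported as inconclusive.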